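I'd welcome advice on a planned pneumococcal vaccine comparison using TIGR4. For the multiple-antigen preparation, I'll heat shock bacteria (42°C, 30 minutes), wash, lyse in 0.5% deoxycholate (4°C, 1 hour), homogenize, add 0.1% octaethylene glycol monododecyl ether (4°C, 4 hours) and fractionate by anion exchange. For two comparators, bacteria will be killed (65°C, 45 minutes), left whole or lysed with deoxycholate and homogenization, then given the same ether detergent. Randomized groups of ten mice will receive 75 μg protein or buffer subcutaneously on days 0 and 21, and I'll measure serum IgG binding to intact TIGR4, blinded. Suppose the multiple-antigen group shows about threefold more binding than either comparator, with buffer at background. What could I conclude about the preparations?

Your preparations have very different thermal histories. The multiple-antigen material never exceeds 42°C, whereas both comparators spend 45 minutes at 65°C. Many bacterial proteins unfold within minutes at roughly 50–65°C, so substantial denaturation is likely. Pneumolysin should lose activity, potentially removing some immune stimulation, although it is probably a minor target on intact cells. More directly, denatured surface proteins can elicit antibodies that recognise native bacteria poorly. Capsule and linear epitopes will survive, but losing two-thirds of the effective response would explain your entire difference, and that is plausible. Lysing the heated cells does not control for this.

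Equal protein doses also need not contain equal amounts of surface antigen. If fractionation raised its share from, say, 5% to 15%, mice would receive about 11 μg instead of 4 μg. Enrichment and heat damage could therefore have effects of similar size.

You could conclude that the multiple-antigen preparation, as made, elicits about threefold more TIGR4-binding IgG signal than these heat-killed preparations. You could not credit heat shock or fractionation, or infer protection. Add an unheated, unfractionated, filter-sterilised lysate and a portion of the multiple-antigen preparation heated at 65°C for 45 minutes. Testing heat shock itself needs an otherwise identical preparation without it.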